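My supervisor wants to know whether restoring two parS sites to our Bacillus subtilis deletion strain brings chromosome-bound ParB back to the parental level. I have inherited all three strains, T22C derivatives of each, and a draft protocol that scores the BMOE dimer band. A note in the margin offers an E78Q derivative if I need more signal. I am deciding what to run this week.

That band cannot tell me whether binding is restored. Much of the ParB in partition complexes apparently sits with its gate open, so even the parent will barely cross-link. E78Q closes largely without parS, so its stronger band would overstate loading. I will keep hydrolysis intact and run anti-ParB ChIP-qPCR, measuring recovery over input at the parS positions, their flanks and a distant locus, with the deletion strain as baseline. To compare totals, I will integrate background-subtracted ChIP-seq signal over whole enriched regions and report relative occupancy.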